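**Key idea:** One residue can serve several functions, so mutating it may exaggerate the importance of the one you meant to test.

*Drug action.* R509H is intended to stop the kinase BRAF from pairing. It also weakens binding of certain inhibitors, probably through linked shape changes. A response lost through poor drug binding can be misread as needing pairs.

*Gene regulation.* S94A is intended to separate the regulator YAP from its partner TEAD. It also weakens association with another partner, SRF, and so abolishes some mammary cell responses that depleting TEAD actually increases.

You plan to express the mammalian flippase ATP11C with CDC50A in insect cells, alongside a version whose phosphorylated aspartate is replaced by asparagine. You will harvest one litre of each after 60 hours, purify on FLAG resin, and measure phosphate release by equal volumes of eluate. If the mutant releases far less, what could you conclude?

The inference needs everything but the targeted function to be intact, and nothing here measures that.

| Mutant | Meant to lose | Assumed to keep |
|---|---|---|
| BRAF | Pairing | Drug binding |
| YAP | TEAD binding | SRF association |
| ATP11C | Phosphorylation | Yield of complex |

If yield falls, any ATPase riding along with the complex falls too, and you would overstate the flippase's contribution. So far, you could conclude only that the eluates differ.

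**What to do:** In yeast Drs2p–Cdc50p, the aspartate mutation D560N greatly reduces expression of both subunits, by an unproven route. The dephosphorylation mutant E342Q purifies as well as wild type and is the better control. ATP11C may differ, so make its corresponding glutamine mutant and blot all eluates for both subunits, loading equal culture equivalents beside wild-type dilutions. Assay with and without the activating lipid. Assign the stimulated activity to ATP11C once a control with normal subunit amounts and similar background lacks it.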